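Read "antibody against a lipid" too quickly and you'll predict an empty protein blot. With antibodies to 9-O-acetyl-GD3 and pre-B leukaemia extracts, you'd be wrong. They recognise sugars, and similar sugars probably ride on proteins all the way through the gel and transfer.

You might also expect boiling and digestion to strip ubiquitin from cysteine. But start with plenty, omit reducing agents, and enough of its stub stays attached for mass spectrometry. Each time, the detector needs just one surviving piece.

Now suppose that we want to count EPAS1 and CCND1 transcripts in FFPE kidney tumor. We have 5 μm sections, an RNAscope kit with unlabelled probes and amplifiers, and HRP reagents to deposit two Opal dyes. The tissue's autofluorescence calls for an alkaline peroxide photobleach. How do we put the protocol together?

Again we have to ask which piece can take the punishment. Our equivalent of the sugar or the stub is the completed amplification tree. That comes from limited experience, and analogy alone couldn't tell us. Bleach before hybridization to spare the probes, and you'll undercount, probably because alkali damages the RNA. Bleach at the end, and you risk your dyes.

So hybridize, run AMP1 through AMP3, and bleach right there, before the first HRP reagent. Give the slides half an hour on a white lightbox in fresh PBS containing 4.5% hydrogen peroxide and 24 mM NaOH. Rinse thoroughly, then develop. If positive control counts fall below those on an unbleached neighbour, cut the time and keep the order.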